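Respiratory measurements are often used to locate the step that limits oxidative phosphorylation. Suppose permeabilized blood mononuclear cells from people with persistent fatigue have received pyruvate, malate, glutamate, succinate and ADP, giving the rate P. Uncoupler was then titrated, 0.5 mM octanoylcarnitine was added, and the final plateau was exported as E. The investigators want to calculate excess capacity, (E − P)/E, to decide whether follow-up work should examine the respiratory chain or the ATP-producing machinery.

Most analysts would put the exported values straight into the formula and read a result near zero as a limiting respiratory chain. However, octanoylcarnitine can suppress uncoupled flux in these cells. Their excess capacity is only around a tenth, with wide variation, so losing a tenth of E could erase it and misdirect the project.

Return to the traces and take E from the uncoupled plateau before octanoylcarnitine. Subtract antimycin-resistant consumption from E and P, then recalculate. If E remains clearly below P, examine drift and uncoupler dosing before drawing biological conclusions.

Do not apply a fixed correction, because the suppression is poorly characterized. Gauge it as 1 − (flux after/flux before), using corrected readings near the injection and a vehicle control. The drop itself does not establish faulty fat metabolism.

For future samples, determine E without octanoylcarnitine. Assess fatty acid oxidation in a parallel, coupled chamber by adding ADP and 0.1 mM malate, then octanoylcarnitine and cytochrome c, and subtracting the low-malate rate from the final rate.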